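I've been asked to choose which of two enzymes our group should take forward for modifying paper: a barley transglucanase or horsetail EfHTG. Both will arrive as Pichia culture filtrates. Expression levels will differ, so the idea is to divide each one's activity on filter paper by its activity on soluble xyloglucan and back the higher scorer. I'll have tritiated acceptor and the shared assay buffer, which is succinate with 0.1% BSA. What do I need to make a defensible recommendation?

The recommendation rests entirely on those two ratios, and the shared buffer would depress at least one. EfHTG works much less well on paper in 0.1% BSA than at percent levels, with little difference on xyloglucan. I don't know whether the barley enzyme responds similarly, so I can't assume that using one buffer makes the effect cancel. The ranking itself might depend on the albumin.

First I'll fix the cellulose. EfHTG in routine BSA is roughly ten times as active on paper pretreated with 6 M NaOH as on untreated paper, so mixing stocks would wreck the comparison. I'll choose the form we intend to modify and use it throughout.

Next I'll take one batch of each filtrate and set up both donors at 0.1% and 3% (w/v) BSA. Each condition gets three replicates and its own heat-inactivated blanks. A reaction will be 20 µl, containing enzyme, BSA, 0.1 M sodium succinate at pH 5.5 and 0.4–1.0 kBq of tritiated xyloglucan oligosaccharide. It will either go onto 20 mg of paper or include 0.5% xyloglucan. After 24 hours at 20 °C, I'll remove unreacted acceptor and count the product.

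For each enzyme at each BSA level, I'll calculate:

ratio = (paper counts − paper blank) / (xyloglucan counts − xyloglucan blank)

If an enzyme gains only on paper, I'll titrate BSA to locate the lowest concentration giving nearly full activity. If it gains on both donors, I'll titrate on both and see whether its ratio changes. If it gains nothing on paper, 0.1% is enough for that enzyme, and cellulose accessibility is the next thing to examine.

Then I'll compare the two at a common concentration high enough for whichever needs more. If time rules out the preliminary work, that will be 3% in every tube. I'll recommend the enzyme that scores higher there, stating the BSA level and paper type alongside both scores.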